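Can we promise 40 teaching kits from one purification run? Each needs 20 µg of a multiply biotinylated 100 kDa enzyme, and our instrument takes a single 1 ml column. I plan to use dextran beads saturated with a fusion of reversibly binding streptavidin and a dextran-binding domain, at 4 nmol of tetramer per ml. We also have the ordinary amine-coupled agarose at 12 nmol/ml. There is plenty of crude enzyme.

Switch to the agarose, because the fusion's better orientation cannot compensate for threefold fewer ligands. Capacity in mg/ml is density × targets per tetramer × target kDa ÷ 1,000. Assuming 1.0 target for amine coupling and 1.5 for the fusion gives 1.2 and 0.6 mg/ml. Loading to 80% supplies at most 48 kits from agarose, but only 24 from dextran. These binding ratios are rough, so overload one agarose column for 30 minutes and measure unbound and eluted enzyme. Promise 40 only if your working load will return at least 0.8 mg.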